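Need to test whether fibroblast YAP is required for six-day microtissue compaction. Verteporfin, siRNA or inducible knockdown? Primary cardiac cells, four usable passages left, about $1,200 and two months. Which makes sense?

Use siRNA, which usually lasts six days in slowly dividing cells. Inducible knockdown would eat your passages, and verteporfin's YAP-independent toxicity could itself block compaction.

1. Buy two independent YAP1 siRNAs, a nontargeting control, RNAiMAX and a YAP/TAZ antibody, which should roughly fit your budget.
2. Freeze cells now so three repeats start at the same passage.
3. Transfect monolayers at 10 to 20 nM and form tissues 48 hours later with equal viable cell numbers.
4. Image daily, and blot spare tissues on days 0 and 6, aiming for at least 70% knockdown. Check final cell numbers, since fewer cells also compact less.

If compaction persists despite good knockdown, silence TAZ too, as it can compensate. If knockdown fades early, switch to pooled cells transduced with lentiviral shRNA.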